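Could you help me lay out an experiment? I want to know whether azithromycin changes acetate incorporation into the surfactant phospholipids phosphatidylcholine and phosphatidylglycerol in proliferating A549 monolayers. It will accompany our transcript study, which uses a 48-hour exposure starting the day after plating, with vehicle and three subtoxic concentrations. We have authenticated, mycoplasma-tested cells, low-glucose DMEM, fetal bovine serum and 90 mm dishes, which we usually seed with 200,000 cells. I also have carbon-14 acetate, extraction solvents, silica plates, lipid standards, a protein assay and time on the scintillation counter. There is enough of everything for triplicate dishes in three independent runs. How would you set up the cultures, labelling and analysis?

Your usual seeding should suit this experiment. Three days after plating you will have perhaps a million cells per dish, so confluence is unlikely to interfere. Unlabelled acetate from serum will dilute the tracer equally across treatments, and normalizing to protein will handle modest growth differences. Phosphatidylcholine should be easy to measure.

Phosphatidylglycerol is less secure, because you have to find it and scrape it cleanly. It is a minor lipid in A549 cells, and a sparse dish may yield enough counts but too little mass to stain. Azithromycin also accumulates in lysosomes and can raise bis(monoacylglycero)phosphate, or BMP, an isomer that can run close to it on silica. I can't say whether they would overlap on your plates, but if they did, extra BMP could mimic a rise or conceal a fall.

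Seed 200,000 cells per dish in the transcript study's medium and dose the next day, with equal vehicle throughout, giving twelve dishes in each of three runs. Add acetate at about 2 µCi/mL for hours 44 to 48, with drug still present. Wash cold, scrape, reserve an aliquot for protein, and extract with chloroform and methanol. Add about 20 µg of unlabelled phosphatidylglycerol to each extract so its band is visible. Before the first run, check that it separates from BMP and phosphatidylethanolamine standards in chloroform, methanol and aqueous ammonia at about 65:35:5, adjusting the mixture until it does. Locate the bands with iodine, let the stain fade, then scrape and count them alongside an aliquot of total extract. Report dpm per milligram of protein and each lipid's share of total lipid label, testing the concentration trend on triplicate means with run as a block.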